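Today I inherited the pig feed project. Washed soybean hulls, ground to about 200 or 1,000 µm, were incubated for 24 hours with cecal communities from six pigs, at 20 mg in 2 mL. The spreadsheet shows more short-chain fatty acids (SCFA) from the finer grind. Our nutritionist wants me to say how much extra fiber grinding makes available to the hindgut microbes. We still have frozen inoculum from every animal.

I could convert the extra SCFA straight into extra available fiber, but that assumes hulls act only as food. Particles with no food value can modestly raise SCFA, and fine ones do more, perhaps by offering attachment sites or niches. The mechanism is unproven, reports from different labs conflict, and I cannot assume pig communities respond. I need to test it here.

1. I will get 200 and 1,000 µm glass beads and use 0, 20, 40, 150 and 500 mg per tube. Glass can leach alkali, so I will wash them, read pH in sterile and inoculated tubes, and include a second inert material.
2. I must feed the bead cultures. This is the crucial choice, because starved tubes would make little SCFA and falsely reassure me. One series gets 5% glucose, where the effect can persist at 24 hours despite excess sugar and acidification. Another gets enough to match the hulls' yield. Each has its own particle-free control.
3. Alongside, I will repeat both hull fractions at 20 mg in 2 mL of minimal medium with 0.05% glucose, plus a hull-free control.
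4. Every condition gets 1% inoculum from overnight cultures of the same six communities, then 24 anaerobic hours at 37°C.
5. For each glucose level, I will fit SCFA ~ bead size + bead mass + (1 | pig), looking for a rise with mass and a fall with diameter.
6. I will compare the fine-minus-coarse gaps for beads and hulls at similar area, using area = 6 × mass / (density × diameter). The 500 mg result cannot stand in for 20 mg of hulls.

The matching and leaching checks are untested precautions, and hulls differ from glass spheres, so any subtraction will be approximate. If the beads show a gap at comparable area, I will tell our nutritionist that the raw figure probably overstates the gain in available fiber.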